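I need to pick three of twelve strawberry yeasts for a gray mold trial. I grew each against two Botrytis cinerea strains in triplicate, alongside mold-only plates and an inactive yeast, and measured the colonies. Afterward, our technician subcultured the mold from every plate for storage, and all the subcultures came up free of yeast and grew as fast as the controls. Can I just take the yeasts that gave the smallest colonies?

A quick sort by size would overlook killers if some colonies had died after expanding. That risk exists whenever survival is unknown, but your storage subcultures all grew normally, so these yeasts only suppressed the mold. Go ahead with your ranking. Calculate 100 × (C − T)/C for each strain, with C the mold-only diameter and T the diameter beside the yeast. Average the replicates, then take the three that most clearly outperform the inactive yeast on both strains. You need no further plate work to choose them.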